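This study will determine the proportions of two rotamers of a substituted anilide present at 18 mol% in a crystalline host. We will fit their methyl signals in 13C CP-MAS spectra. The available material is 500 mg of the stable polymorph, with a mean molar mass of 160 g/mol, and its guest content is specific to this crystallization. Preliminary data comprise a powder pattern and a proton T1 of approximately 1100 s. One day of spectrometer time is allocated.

This T1 permits only about 60 scans daily, too few for fitting. We will therefore dry-mill 200 mg with 2.7 mg anhydrous CuCl2 (1.6 mol%) in a ball mill at 30 Hz for 30 minutes. Even without solvent, paramagnetic copper can reduce T1 to roughly 1 s without altering the polymorph, improving sensitivity about thirtyfold. Because its generality is unproven, we will require unchanged diffraction and remeasure T1 before setting the recycle delay to 1.3 × T1. Rotamer proportions will be checked independently on untreated material.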